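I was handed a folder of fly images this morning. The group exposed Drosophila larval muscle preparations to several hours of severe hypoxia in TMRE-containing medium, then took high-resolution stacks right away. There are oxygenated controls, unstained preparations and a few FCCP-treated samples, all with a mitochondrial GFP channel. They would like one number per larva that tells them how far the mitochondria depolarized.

I could simply average the red channel, but I need to see the slices first. In worm muscle, even wild type, hypoxia generates mitochondrial protein aggregates that TMRE stains as puncta. If flies do likewise, an average would flatter the hypoxic samples and understate depolarization. The evidence comes from worms, so I can't assume it transfers. If I find no puncta, I'll skip exclusion.

If they are there, I'll subtract the unstained background and draw the mitochondrial mask from GFP. I'll mark compact, locally bright spots on blinded images, tune a detector to match, and use it unchanged on both groups. Each spot gets removed along with a border about one resolution width across. My number per larva will be the median of what remains, relative to that day's oxygenated controls. Puncta counts and excluded area get their own columns.

I'll also calculate the difference with the spots retained and check that FCCP flattens the remaining signal. Some spots could be polarized fragments, so I'll ask for an aggregate reporter before calling them aggregates.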